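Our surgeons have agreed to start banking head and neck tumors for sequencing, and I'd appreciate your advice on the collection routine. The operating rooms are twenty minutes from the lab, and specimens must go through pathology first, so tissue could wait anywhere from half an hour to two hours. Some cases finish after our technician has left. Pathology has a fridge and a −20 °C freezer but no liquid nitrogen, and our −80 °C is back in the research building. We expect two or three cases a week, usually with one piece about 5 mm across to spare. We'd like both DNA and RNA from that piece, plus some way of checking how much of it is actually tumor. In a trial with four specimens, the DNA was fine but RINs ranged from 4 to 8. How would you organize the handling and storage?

I'd have pathology put the tissue straight into RNAlater and keep it in their fridge until your technician collects it. That preserves DNA and RNA and covers late cases. Your variable RINs most likely reflect time before stabilization.

1. Stock pathology with labeled tubes containing 2 mL of RNAlater, stored at room temperature, and a one-page protocol.

2. Have the operating room call ahead and send specimens fresh, without formalin. Keep them sealed on wet ice or at 4 °C while waiting, and record excision and immersion times.

3. Ask the pathologist to select viable tumor with a clean blade, avoiding necrosis, ulcerated surface and cautery.

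4. Take a 1 mm slice from one face into formalin for an H&E estimate of tumor nuclei and necrosis. Aim for at least 30% tumor, ideally over 50%.

5. Halve the remainder so it soaks quickly and gives you a backup. Submerge both halves at 4 °C at least overnight, without freezing first. A weekend in the fridge is fine.

6. Collect two or three times weekly, drain the liquid and store the pieces in separate cryovials at −80 °C. If collection is delayed, soaked tissue keeps at −20 °C.

7. Extract both nucleic acids from one lysate with a kit such as AllPrep DNA/RNA Mini, using 10 to 25 mg. Homogenize thoroughly with beads, since these tumors can be fibrous.

Collect EDTA blood from each consenting patient as a matched normal and freeze the buffy coat. Saliva and adjacent mucosa can carry tumor cells or related mutations.

Pilot this on five or six cases, aiming for RINs of 7 or above. Lower-scoring samples often still work with ribosomal depletion or capture libraries, particularly if DV200 exceeds 50%. If you later need good frozen sections or single-nucleus work, snap freezing is better, and a charged dry shipper kept in pathology would make that possible.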